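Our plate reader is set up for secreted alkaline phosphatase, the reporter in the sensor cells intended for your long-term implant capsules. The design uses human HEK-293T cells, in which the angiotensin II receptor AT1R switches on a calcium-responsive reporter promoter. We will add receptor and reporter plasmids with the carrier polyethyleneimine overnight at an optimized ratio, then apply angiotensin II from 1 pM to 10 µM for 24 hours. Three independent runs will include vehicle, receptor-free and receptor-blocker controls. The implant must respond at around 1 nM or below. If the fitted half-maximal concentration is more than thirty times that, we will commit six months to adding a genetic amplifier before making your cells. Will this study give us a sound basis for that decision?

Your dose range brackets both the 1 nM target and the 30 nM decision point generously, and three runs should distinguish values that far apart. The receptor-free and blocker controls will also establish whether the signal comes through AT1R. Neither curve fitting nor specificity looks like a serious weakness.

Peptide breakdown could shift the curve, because cells and serum degrade angiotensin II. However, even a two-hour half-life would lower average exposure over 24 hours only about eightfold, and the receptors would see the full dose initially. That could contribute to a thirtyfold miss, but is unlikely to explain one alone.

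The larger issue is whether these cells represent the implant. Overnight polyethyleneimine treatment gives transient expression, whereas long-term capsules need stably integrated genes. Transiently transfected cells carry very uneven plasmid loads, and the carrier can stress membranes and disturb calcium signaling. Cells with abundant reporter but weak signaling add background and respond late in the dose series, and your plate reader pools them all. Optimizing the ratio does not remove those differences, and none of your controls measures them.

This matters because the half-maximal concentration depends on the whole cell. AT1R binds angiotensin II with roughly nanomolar affinity, so at 30 nM it should be mostly occupied. A response needing more would point toward poor coupling or assay conditions, which could change substantially in a selected stable clone. An amplifier, meanwhile, might raise signal and background together without improving sensitivity.

As designed, the study is not a sound basis for committing six months. I am fairly confident of that, although the size of any shift is uncertain. The risk is that you build an amplifier the final cells never needed. Make stable lines with the existing design first, run the same titration on a panel of clones, and start the amplifier only if the best of them still misses your threshold.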